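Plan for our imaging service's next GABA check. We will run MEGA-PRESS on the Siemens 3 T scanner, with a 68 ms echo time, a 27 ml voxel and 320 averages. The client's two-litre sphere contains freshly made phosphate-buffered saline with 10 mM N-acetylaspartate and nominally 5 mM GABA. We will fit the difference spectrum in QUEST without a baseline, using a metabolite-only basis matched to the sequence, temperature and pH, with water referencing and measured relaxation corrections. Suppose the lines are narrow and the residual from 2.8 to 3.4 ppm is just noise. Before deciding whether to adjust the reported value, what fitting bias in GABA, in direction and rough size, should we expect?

The largest candidate for bias at a 68 ms echo time is ordinarily the co-edited macromolecule signal at 3 ppm. In brain it can make up about half of the edited peak, and a metabolite-only fit without a baseline would assign much of it to GABA. Your sphere, however, holds only salts and two small molecules. It has no macromolecules or homocarnosine, so that contribution is zero, and an in vivo correction would create a large underestimate.

NAA is twice as concentrated as GABA, but its strong difference signal lies at 2.0 ppm and its aspartyl resonances near 2.5 and 2.7 ppm. With narrow lines and a matched basis, little should leak into the GABA estimate. There is also no creatine to leave a subtraction artefact at 3.0 ppm. With nothing broad to model, omitting the baseline is appropriate, whereas a flexible one could absorb real signal.

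A clean residual cannot exclude an error that simply scales the peak. Frequency drift can do that by changing editing efficiency, but a few hertz over roughly ten minutes is small against an editing bandwidth of several tens of hertz. That is an acquisition effect in any case. Your matched basis and measured relaxation corrections cover the main remaining scale factors.

Noise should matter little. At 5 mM, GABA is several times more concentrated than in brain, and 27 ml with 320 averages should give a fitting precision of a few percent or better, with no preferred sign. The nominal concentration has its own weighing and purity uncertainty, so a small departure from 5 mM would not demonstrate a fitting bias.

Expect essentially no fitting bias in either direction, with any remainder within a few percent, or about 0.1 to 0.2 mM. Report the fitted value as GABA, without adjustment. For this phantom and the fit quality you describe, I am confident in that expectation.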